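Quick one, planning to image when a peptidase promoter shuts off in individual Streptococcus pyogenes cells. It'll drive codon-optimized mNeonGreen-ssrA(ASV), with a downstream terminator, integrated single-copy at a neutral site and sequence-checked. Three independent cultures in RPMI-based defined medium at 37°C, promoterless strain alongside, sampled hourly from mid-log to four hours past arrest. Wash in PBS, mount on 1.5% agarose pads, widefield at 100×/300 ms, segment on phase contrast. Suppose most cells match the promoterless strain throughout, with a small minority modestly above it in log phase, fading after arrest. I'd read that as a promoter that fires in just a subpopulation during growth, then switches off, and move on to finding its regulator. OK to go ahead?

The proposed reading depends on what a dark cell means. The promoterless strain defines background, but it cannot show how much promoter activity is needed to rise above it.

Some explanations for darkness are easy to set aside. Sequence-checked, single-copy integration makes plasmid loss and copy-number variation irrelevant. mNeonGreen needs oxygen to mature, but S. pyogenes is aerotolerant and handling in air should allow some maturation. Acidification after arrest could dim the protein, although washing in PBS should largely relieve that, and it would not explain dark cells in log phase.

Sensitivity is the harder problem. One gene copy supplies a protein tagged for destruction, some of which will be degraded before it fluoresces, and the remainder must be seen against cellular autofluorescence. If every cell expressed weakly, with ordinary variation, most could overlap the promoterless strain while the upper tail just cleared it. That would give precisely a small, modestly brighter minority, and it would recur in all three cultures. A distinct bright population would be more persuasive, but none is described.

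The fading has the same weakness. Reduced translation after arrest, with continued proteolysis, could push that tail below detection without any specific repression. A regulator search could therefore pursue both a subpopulation and a switch created by the detection limit.

There is a substantial risk that this reading is wrong, although real heterogeneity remains possible. Before seeking a regulator, add two comparisons. First, image the same promoter driving untagged mNeonGreen at the same site: a shift of the whole log-phase population above background would favour widespread weak expression, while continued dimness would leave the question open. Second, follow the tagged reporter under a modest constitutive promoter through the same time course, to show whether expressing cells are reliably detected and whether they also fade after arrest.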